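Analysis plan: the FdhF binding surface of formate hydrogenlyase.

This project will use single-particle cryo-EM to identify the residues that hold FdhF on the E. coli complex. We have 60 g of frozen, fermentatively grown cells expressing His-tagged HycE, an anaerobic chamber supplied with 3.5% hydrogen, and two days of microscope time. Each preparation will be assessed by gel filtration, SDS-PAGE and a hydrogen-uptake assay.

We will work in air from lysis through grid freezing. Purification under hydrogen protects hydrogenase activity but leaves almost no FdhF, whereas air preserves partial occupancy. Because this rests on one laboratory's experience, we will measure FdhF yield from 15 g of cells first.

Samples will qualify by co-elution of the 80 kDa band with the Hyc subunits, with identity confirmed by mass spectrometry. A roughly 20-fold drop in uptake activity will not disqualify them. We will report contacts as those of the air-exposed complex, interpreting the [NiFe] site and membrane junction cautiously.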